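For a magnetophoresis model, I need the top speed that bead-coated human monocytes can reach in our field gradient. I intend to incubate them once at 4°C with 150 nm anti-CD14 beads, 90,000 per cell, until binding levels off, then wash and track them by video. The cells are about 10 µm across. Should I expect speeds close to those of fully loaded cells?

Best answer. You are treating the end of binding in a closed tube as evidence that the receiving surface is full. Yet binding also ends when the supply of competent partners fails, which is easily missed if they are hidden among many ineffective ones.

Your beads may be such a mixture, with only a minority coated well enough to attach readily. At a given gradient and drag, speed is roughly proportional to bead number, so any shortfall would pass straight into your model as too low a speed limit.

Whatever the explanation, one incubation can leave monocytes with about half their possible load, or less, while the great majority of beads go unused. Be prepared for speeds that are low by a similar factor. To find the real limit, prepare samples given one to five 30-minute incubations at 4°C, pelleting at 300 × g for 10 minutes and substituting fresh beads each time. Wash twice, measure iron and speed, and check antigen-negative cells for nonspecific gain. Give your model the speed at which further rounds no longer increase the load.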